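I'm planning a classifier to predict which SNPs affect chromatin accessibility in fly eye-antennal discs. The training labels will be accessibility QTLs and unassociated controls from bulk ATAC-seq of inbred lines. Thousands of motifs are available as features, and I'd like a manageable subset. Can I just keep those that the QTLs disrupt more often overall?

That filter would discard candidates, because in these discs some motifs pass only when tested within a cell population's characteristic regions. Get such region sets from a separate single-cell ATAC atlas. Using training data only, run your overall test, then repeat it per set. Limit QTLs and controls alike to that set so you aren't selecting for its background sequence composition. Adjust for all the motif-by-set tests together. Keep the overall hits, add the within-set hits as candidate features, and let held-out performance decide which stay.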